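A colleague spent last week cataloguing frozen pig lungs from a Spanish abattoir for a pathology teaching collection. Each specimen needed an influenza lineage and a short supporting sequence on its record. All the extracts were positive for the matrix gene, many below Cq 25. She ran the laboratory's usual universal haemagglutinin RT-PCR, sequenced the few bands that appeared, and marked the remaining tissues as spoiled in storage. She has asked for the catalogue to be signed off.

Retest with a pool containing one primer pair per local swine lineage: avian-like H1, human-like H1, pandemic H1 and H3. Design each from recent regional sequences to span 180–230 bases across the cleavage site, with little degeneracy and closely matched 3′ ends. Use 0.2 µM per primer. Universal primers established on avian influenza can miss most swine positives regardless of load, so blank lanes do not establish spoilage. Mismatch is likely but unproven here. If a longer neuraminidase product amplifies from the same extracts, degraded RNA is a poor explanation.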